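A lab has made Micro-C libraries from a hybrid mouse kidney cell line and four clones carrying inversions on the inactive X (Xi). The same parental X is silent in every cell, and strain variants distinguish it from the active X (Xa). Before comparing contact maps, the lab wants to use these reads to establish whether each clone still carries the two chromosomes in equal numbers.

Each pair records a ligation, so counts reflect both abundance and contact recovery. For a homolog with copy number n and allele-assignment efficiency m, write:

Read ends ∝ n × m × (k + t).

Here k and t are the yields per copy from intrachromosomal (cis) and interchromosomal (trans) contacts. Autosomal normalization removes general bias in m, leaving the true Xi/Xa multiplied by (kᵢ + tᵢ)/(kₐ + tₐ).

The Xi can yield extra cis pairs, pushing that factor above 1. An inversion may raise it further, so dividing by the parental line need not cancel it. Discarding cis pairs leaves tᵢ/tₐ, which should be near 1.

Therefore, keep only deduplicated trans pairs with MAPQ ≥30 at both ends, excluding Xi–Xa pairs. Assign each end by its own variants. With I and A denoting counts from the Xi and Xa strains, calculate:

Xi/Xa = [I(X)/A(X)] / [ΣI(autosomes)/ΣA(autosomes)].

Omit clearly imbalanced autosomes, and judge departures from 1 against the normalized autosomal spread. The bias may vary with protocol, and compaction could affect t, so confirm with genomic DNA.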